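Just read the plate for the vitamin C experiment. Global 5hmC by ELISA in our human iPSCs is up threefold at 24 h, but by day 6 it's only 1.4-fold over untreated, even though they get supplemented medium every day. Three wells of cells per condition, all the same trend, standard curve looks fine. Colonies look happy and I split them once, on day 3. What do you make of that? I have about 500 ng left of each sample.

My best bet is a real early burst settling to a lower steady state. Vitamin C stimulates TET activity within hours, but the resulting 5hmC is diluted by replication or oxidised further, and responsive sites gradually run short of the 5mC needed to replace it. A smaller increase on day 6 can therefore mean that demethylation has progressed, although 5hmC alone can't show that.

The next possibility is a fading dose. If you supplemented one bottle and used it all week, plain ascorbate may have oxidised substantially despite daily feeding. Add it fresh from single-use frozen aliquots, or use the more stable ascorbic acid 2-phosphate at about 200 µM. Remember that E8 and mTeSR already contain vitamin C.

Also look at the absolute values before using any DNA. If the untreated cells rose while the treated cells held steady, the shrinking ratio reflects your baseline, perhaps through density or growth rate after the split. Matching confluence and time since feeding at harvest should help.

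Check whether your ELISA denatures the DNA, too. Replication leaves 5hmC opposite unmodified C, and in duplex DNA an antibody can bind that much less well than 5hmC opposite 5mC, so day 6 could read low. Yours may not have this bias, but suspect it if mass spectrometry shows 5hmC staying high.

I'd spend the remaining DNA on LC-MS/MS for 5mC and 5hmC together. Many facilities can manage with 100 to 200 ng, but ask first. Lower 5mC in the treated day 6 samples would support demethylation, though unchanged global levels wouldn't exclude local losses. Without mass spectrometry, use about 200 ng for bisulfite amplicons at a few normally methylated candidate loci. Bisulfite reads both marks as methylated, so a drop shows progress beyond 5hmC. I'd skip a 5mC ELISA, which is too noisy for a modest change.

Next time, collect on days 1, 2, 4 and 6 with matched controls. On day 5, give previously untreated wells either the stored supplemented medium or a freshly supplemented batch, and give some continuously treated wells the fresh batch too. If only fresh medium produces the threefold jump, the problem is storage. If both work on new cells while the continuously treated cells stay low by a denaturing assay or LC-MS/MS, the decline is biological.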